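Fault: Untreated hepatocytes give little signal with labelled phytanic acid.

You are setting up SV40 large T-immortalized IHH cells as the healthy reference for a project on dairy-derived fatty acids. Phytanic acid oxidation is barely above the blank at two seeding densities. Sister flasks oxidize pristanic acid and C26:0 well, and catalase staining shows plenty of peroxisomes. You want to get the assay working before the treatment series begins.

The usual response is to order fresh substrate and lengthen the incubation, on the grounds that the peroxisomes look healthy. However, neither catalase nor β-oxidation reveals the defect in this line. IHH cells lack PEX7, which imports proteins bearing peroxisomal targeting signal 2 (PTS2), including the phytanoyl-CoA hydroxylase needed for α-oxidation. Catalase uses PTS1 and is unaffected.

Move the project to HepG2 cells or control skin fibroblasts. If it will include plasmalogens, choose fibroblasts, because IHH is deficient and HepG2 can be very low too.

To confirm the cause, test your IHH cells beside HepG2 and, if available, known PEX7-deficient cells.

1. Stain catalase and peroxisomal thiolase together. This is the most useful quick check. Diffuse thiolase with punctate catalase indicates selective PTS2 failure, whereas two diffuse signals suggest a general import defect.
2. Blot for thiolase and alkyl-DHAP synthase. Both are trimmed inside peroxisomes, so seeing only their larger precursors indicates that they never arrived.
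3. Repeat both oxidation assays with the controls, expressing rates in pmol per hour per mg protein. An isolated hydroxylase defect also lowers α-oxidation alone, but spares thiolase import and plasmalogens.
4. Determine plasmalogens by dividing C16:0 or C18:0 dimethylacetal by the matching fatty acid methyl ester. Judge both liver lines against control fibroblasts in the same run.
5. Co-transfect PTS2-GFP with PEX7 or, separately, its co-receptor PEX5L, since loss of either can block this route. Image after three days, expecting puncta only with PEX7.
6. Immunoblot PEX7 and amplify every exon. Expect no detectable protein and no exon 1 product, suggesting a deletion.

This defect is documented in one stock. Assume yours shares it until tested, but do not generalize to independently immortalized hepatocytes. Adding PEX7 is known only to restore import, so demonstrate metabolic recovery before using complemented cells as a healthy reference.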